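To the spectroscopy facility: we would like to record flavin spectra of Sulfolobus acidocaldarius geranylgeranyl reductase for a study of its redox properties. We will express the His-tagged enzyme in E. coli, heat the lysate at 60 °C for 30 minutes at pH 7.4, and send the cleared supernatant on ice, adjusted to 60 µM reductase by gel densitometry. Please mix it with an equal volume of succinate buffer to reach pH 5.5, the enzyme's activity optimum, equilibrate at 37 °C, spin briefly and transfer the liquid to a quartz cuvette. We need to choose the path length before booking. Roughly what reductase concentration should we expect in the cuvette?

Mixing equal volumes takes 60 µM to 30 µM, but that holds in the cuvette only if everything stays dissolved. The heating step does not worry me much. A Sulfolobus enzyme should tolerate 60 °C, and the concentration is set afterwards, so earlier losses are already accounted for. Densitometry is approximate, though unlikely to mislead severalfold, and shipping on ice should be harmless.

What arrives is still a crude extract, however. It contains the host proteins that survived heating at pH 7.4, along with nucleic acids. Clearing it at that pH tells me little about its solubility at 5.5. Many E. coli proteins are near their isoelectric points there, and proteins gaining positive charge can form insoluble complexes with nucleic acid. Warming to 37 °C gives marginally stable survivors further opportunity to aggregate. I therefore expect a precipitate.

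Would the reductase join it? Its thermal stability protects against unfolding, but folded protein can still precipitate or be carried down with other material. Nor does the activity optimum reassure me, since activity can be measured with far less enzyme than the roughly 1.5 mg/mL intended here. The brief spin then removes whatever has aggregated, leaving a clear sample whose loss nobody has measured. I cannot calculate that loss, but in this mixture I think it could easily exceed half.

For the optics, I take a flavin extinction coefficient near 11,000 per molar per centimetre. Across 10 mm, even 30 µM gives only about 0.33 absorbance, while 10 µM gives about 0.11. Incomplete flavin occupancy would lower both, so nothing favours a shorter path.

I would plan on roughly 10 µM, with 30 µM as the ceiling, and book a 10 mm cuvette. Precipitation at pH 5.5 is an unproven risk that I consider more likely than not, and the figure is a rough estimate. I am confident about the path length. Measure the reductase by densitometry again after the final spin, and use that concentration to interpret the spectra.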